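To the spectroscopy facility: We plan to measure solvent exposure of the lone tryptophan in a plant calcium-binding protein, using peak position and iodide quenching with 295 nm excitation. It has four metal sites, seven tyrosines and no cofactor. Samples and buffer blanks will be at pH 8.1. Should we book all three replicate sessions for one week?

Your sessions would all assign the whole protein's light to one residue. Any overlapping glow would recur in each, so agreement would prove little. Microscopists meet this with the inhibitor dynasore, whose fluorescence blends with their green tag and imitates a protein interaction.

Your extra source could be tyrosine, which sometimes ionizes near pH 8. Tyrosinate emits at 340–345 nm and could make a buried site seem partly exposed in every replicate.

Please book only a pilot, since 295 nm does not exclude tyrosinate. Bring a tryptophan-free variant to run at matching concentration, pH and settings. If it barely emits, book the replicates. Otherwise, allow time to incorporate 7-azatryptophan and verify calcium binding. We would then excite at 310 nm and collect near 380 nm, where unlabelled protein should show no band.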